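Bacteria in dilute manuka honey start growing late, and catalase can shorten the wait. Since catalase destroys peroxide, the time saved is usually ascribed to honey's peroxide. Yet it can also shorten delays caused by methylglyoxal, another ingredient, for unproven reasons. Naming an effect after a reagent's advertised job conceals whatever else it does.

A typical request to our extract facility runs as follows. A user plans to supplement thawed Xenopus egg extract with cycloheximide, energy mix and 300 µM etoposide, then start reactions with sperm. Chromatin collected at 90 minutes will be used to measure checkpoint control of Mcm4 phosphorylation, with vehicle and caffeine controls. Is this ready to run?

We look for steps that a reagent is present for but isn't meant to affect, since changes there get charged to its intended pathway. Here that step is nuclear formation, and the checkpoint, like peroxide, stands to receive too much credit.

Etoposide in the starting mix can lock topoisomerase II onto decondensing sperm, producing stunted nuclei with less bound Cdc7 kinase. That loss doesn't require the checkpoint. Caffeine may nevertheless restore Mcm4 phosphorylation, because its decline probably takes both reduced kinase and checkpoint-driven dephosphorylation.

Please take etoposide out of the starting mix. Incubate sperm at 23 °C, confirm nuclei by microscopy, and add the drug at about 30 minutes. The side effect isn't seen consistently across laboratories, so test your batch with additions at 0, 15 and 30 minutes, with and without 5 mM caffeine. Late addition should give full-sized nuclei and more Cdc7 while still activating the checkpoint.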